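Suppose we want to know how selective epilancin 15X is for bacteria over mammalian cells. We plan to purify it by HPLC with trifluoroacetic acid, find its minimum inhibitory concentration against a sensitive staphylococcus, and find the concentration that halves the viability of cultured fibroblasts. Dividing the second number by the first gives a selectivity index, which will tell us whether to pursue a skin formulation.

An inhibitory concentration reflects how the peptide was prepared as well as its structure. Just dry these fractions and add water, and epilancin looks far weaker, probably owing to lingering trifluoroacetate. Your denominator is then too large. So dissolve the dried material in 2 mM hydrochloric acid, freeze it and lyophilize it, and do all that at least three times. Only then make your stock in water and measure how much peptide it holds. Give every lot the same treatment, and use this exchanged material for both halves of the index.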